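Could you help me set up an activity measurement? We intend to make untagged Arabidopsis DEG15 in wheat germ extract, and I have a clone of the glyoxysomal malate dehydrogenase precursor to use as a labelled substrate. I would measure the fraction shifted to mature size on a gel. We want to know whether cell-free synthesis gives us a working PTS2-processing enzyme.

Get thiolase and citrate synthase precursor clones as well. According to existing reports, a protease unrelated to DEG15 can trim your substrate at the right position, and tagged DEG15 from E. coli trims it while leaving those other two untouched. Your enzyme may behave differently, but a malate dehydrogenase shift cannot tell you that.

First, prepare a buffer blank and a wheat germ reaction expressing catalytically inactive DEG15. The latter also reveals any cutting by the extract itself.

Next, translate the three 35S-labelled precursors in reticulocyte lysate and spin for 20 min at 50,000 × g. Combine 10 µL substrate with 10 µL enzyme or control, in either 2 mM Ca2+ with calmodulin or 2.5 mM EDTA/EGTA. You will have to settle the enzyme and calmodulin concentrations yourself. After 3 h or overnight at 30 °C, separate the products by SDS-PAGE.

Should malate dehydrogenase alone shift, find out whether the others are cleavable before blaming the enzyme. Run your preparation next to non-denatured extracts of wild-type and deg15 knockout cotyledons. When only wild type processes them, your preparation is defective or needs a plant factor it lacks, so switch source or work in plants. When wild type cannot process one, or the knockout does so just as well, that substrate gives no verdict on your enzyme, and plants are the next step.

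For that route, make stable knockout lines expressing DEG15 with its C-terminal PTS1 preserved, and blot for both forms of malate dehydrogenase and thiolase. Full-length DEG15 restores processing of both and is your positive control. Confirm that any variant protein is detectable before interpreting its failure.

Adopt the wheat germ enzyme if all three precursors give mature-sized products that are missing from both controls.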